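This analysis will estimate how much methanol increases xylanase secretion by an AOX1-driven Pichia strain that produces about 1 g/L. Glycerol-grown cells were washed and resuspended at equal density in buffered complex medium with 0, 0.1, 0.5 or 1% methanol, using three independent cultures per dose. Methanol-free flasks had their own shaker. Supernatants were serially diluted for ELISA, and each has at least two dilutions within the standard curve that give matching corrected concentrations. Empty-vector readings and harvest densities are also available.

We will use the methanol-free cultures as the uninduced baseline and compare the doses directly. That baseline can mislead on colony immunoblots, where a strong secretor's protein builds up on the membrane and may saturate the stain even without methanol. Here the measurements come from diluted supernatants that fall within the standard curve and agree across dilutions, so a signal ceiling is not concealing differences.

For each flask, we will interpolate the in-range readings, multiply by their dilution factors and average them to give one concentration. Empty-vector readings will be used to assess assay background. We will report both the titer and the titer divided by harvest density, because methanol also supports growth.

Fold induction will be the geometric mean of the density-normalized titers at each dose divided by that at 0%. Confidence intervals will be calculated on the log scale, with the flask as the unit of replication. Any xylanase above background at 0% will be reported as basal secretion. Similar values at two doses will be read as similar secretion, within those intervals.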